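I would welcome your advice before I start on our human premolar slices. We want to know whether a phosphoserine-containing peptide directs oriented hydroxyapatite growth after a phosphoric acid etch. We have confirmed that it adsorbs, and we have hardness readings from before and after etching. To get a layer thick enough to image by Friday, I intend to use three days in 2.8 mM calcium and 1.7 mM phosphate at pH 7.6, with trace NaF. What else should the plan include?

Move the final imaging to next week and run about six days in artificial saliva. Your buffer may give a thick layer, but it risks being equally jumbled with or without peptide, despite the NaF. The likely reason is that spontaneous precipitation outruns growth guided by the surface.

Note the saliva's ingredients, and keep your buffer only as a side comparison. Test both without teeth for a day at 37 °C. If sediment appears or extinction at 405 nm climbs, bring down the calcium, phosphate or pH and try again.

Include uncoated slices and an unphosphorylated version of the peptide, and choose conditions in which these acquire little mineral. Supply fresh medium daily, taking slices on the third and sixth days. Look in cross-section for parallel crystals joined to the native enamel, since diffraction peaks alone cannot establish repair. Confirm by nanoindentation, using (treated − etched)/(sound − etched) as the fraction of hardness regained.

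These timings have limited support, so continue beyond six days if ordered growth is peptide-specific but still sparse.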